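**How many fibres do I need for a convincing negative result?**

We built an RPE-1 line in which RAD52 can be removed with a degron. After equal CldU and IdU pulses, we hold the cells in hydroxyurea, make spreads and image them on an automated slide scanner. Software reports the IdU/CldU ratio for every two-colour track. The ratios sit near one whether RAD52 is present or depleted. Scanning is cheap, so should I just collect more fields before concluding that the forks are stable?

More fields will not resolve this, because your scanner traces a track whether it contains one labelled strand or two. If MRE11 removes a single strand from the arm of a reversed fork, the other still stains and your ratio stays near one. Cut that leftover strand away with S1 nuclease before making the slides.

1. Set up depleted and undepleted cells, each with and without 50 µM mirin during the stall. Try 2 mM hydroxyurea for four hours, and keep unstalled controls. You need two wells per condition.
2. Leave the cells attached and cover them for 5–10 minutes with 0.5% Triton X-100 in 10 mM MOPS pH 7, 100 mM NaCl, 3 mM MgCl₂ and 300 mM sucrose.
3. Wash in PBS, followed by digestion buffer, which is 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6.
4. **Incubate one well with 20 U/mL S1 and its twin with plain buffer for 30 minutes at 37°C.**
5. Wash in digestion buffer, followed by PBS with 0.1% BSA. Scrape and pellet, then lyse, spread and scan as before.
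6. Export IdU lengths as well as ratios, and always compare digested depleted cells with digested undepleted cells.

A drop that requires the enzyme and disappears with mirin argues for MRE11-dependent degradation.

S1 cuts daughter-strand gaps too, so find out which strand is exposed by staining IdU without denaturation. Pulse for 20 minutes to mark nascent DNA, or label for 24 hours and chase for two to mark parental DNA. You are looking for increased nascent signal that mirin suppresses, although brightness will not tell you the length lost. Also run neutral comets and harvest before breaks appear, since resected breaks expose nascent DNA as well.

The RAD52 fibre evidence is slim and inhibitor-based, so put your effort into independent repeats with your degron.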